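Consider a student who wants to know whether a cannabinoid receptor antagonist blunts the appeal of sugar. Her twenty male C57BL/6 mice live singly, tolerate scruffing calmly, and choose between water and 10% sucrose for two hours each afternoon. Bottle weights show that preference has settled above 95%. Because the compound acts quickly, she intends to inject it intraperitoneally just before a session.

Her mice first need experience of the injection itself. Even an animal that accepts restraint may drink around half a milliliter of extra water after an unfamiliar injection of plain saline, while taking its usual sucrose. The score is calculated as follows.

Preference (%) = 100 × sucrose / (sucrose + water)

With 2.4 mL of sucrose, moving from 0.1 to 0.6 mL of water would turn 96% into 80%. Such a shift could pass for a drug effect or conceal one. She should set aside about two weeks to prevent it.

First, she records three or four sessions without injections, listing the two volumes separately. She subtracts the loss from bottles on an empty cage, because drip can rival the water actually drunk.

Second, she gives every mouse a real vehicle injection immediately before its session on consecutive days, including weekends, up to the drug day. On an alternate-day schedule, water can keep rising after injections and returning to normal in between. With daily injections, the rise tends to subside within several sessions.

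Third, she judges readiness from water drunk on injected days. A sensible, though unvalidated, standard is three successive sessions with water and preference inside their uninjected ranges. If water remains high, she continues. Steady sucrose, steady totals and normal rest days can all occur in mice that still react.

Fourth, she takes the last vehicle sessions as baseline and keeps one group on vehicle when the others receive the antagonist.

Finally, she examines each volume before the ratio. More water in both groups calls for further habituation and another test. A lower ratio with sucrose unchanged does not establish diminished reward.

The evidence for this procedure is limited. Stress is only the presumed cause, and the benefit of daily spacing has not been separated from that of receiving more injections. Her own vehicle records will show whether it is working.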